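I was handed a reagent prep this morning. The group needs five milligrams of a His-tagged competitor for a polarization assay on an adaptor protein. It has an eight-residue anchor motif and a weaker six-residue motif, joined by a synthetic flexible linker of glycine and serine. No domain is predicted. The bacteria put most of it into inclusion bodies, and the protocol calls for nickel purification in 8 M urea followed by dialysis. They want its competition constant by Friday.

Is there anything here that urea could lastingly disturb? I would worry about a natural fragment whose intervening stretch might hold two motifs in position. Such local structure can escape prediction and fail to return after dialysis, leaving the anchor bound while the weak motif's pocket goes largely unfilled.

This construct has a designed glycine and serine linker, however. It is a flexible tether with no set arrangement to recover, and the motifs themselves are only a few residues long. Once the urea is gone, the chain should sample the same conformations whatever its history. I will use the existing protocol.

I will wash the inclusion bodies, dissolve them in fresh 8 M urea, clear the extract and run the nickel column. After dialysis into assay buffer, I will spin out any precipitate and check purity, mass and concentration as usual. Then I will determine the probe's dissociation constant with our current adaptor batch, titrate the competitor and fit its competition constant. The cultures can go in tonight.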